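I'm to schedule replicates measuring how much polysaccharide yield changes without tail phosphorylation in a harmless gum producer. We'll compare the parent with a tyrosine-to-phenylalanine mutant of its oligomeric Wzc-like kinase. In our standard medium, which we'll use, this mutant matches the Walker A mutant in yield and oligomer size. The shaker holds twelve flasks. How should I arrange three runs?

I'm relying on one alteration to remove just one function, and replication would faithfully repeat any collateral effect. Shuffling a model neural network's connections has that problem, probably upsetting stable firing along with learned wiring. Here, phenylalanine could break a subunit contact and imitate phosphorylation, probably why such mutants can point the wrong way.

For that to happen, though, my mutant would have to behave differently from an inactive kinase with its tail intact. It matches one, in the relevant medium and readout, so it qualifies as an unphosphorylated mimic. I'll run six independent cultures per strain each time, randomise flask positions, and estimate the yield difference with run as a block.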